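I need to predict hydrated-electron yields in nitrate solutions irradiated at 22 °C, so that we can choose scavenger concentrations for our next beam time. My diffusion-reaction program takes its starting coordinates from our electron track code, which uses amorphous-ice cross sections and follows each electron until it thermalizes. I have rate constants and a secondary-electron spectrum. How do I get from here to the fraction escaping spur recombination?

Fix the starting coordinates first, because escape depends on how far electrons land from their reaction partners. Ice elastic values randomize direction too slowly for liquid water, especially below 20 eV. Your spurs could be severalfold too wide, which would understate recombination. No single multiplier repairs all energies.

Keep the ice vibrational losses, but load elastic mean free paths derived from liquid-microjet measurements and ab initio calculations, with their matching angular distributions. Set σ_el = 1/(nλ_el), using n = 33.4 nm⁻³. Draw θ by inverting the cumulative distribution of (dσ/dΩ)sin θ, and draw the azimuth uniformly.

Results vary between laboratories, so test your transport before running any chemistry. Electrons starting below 2.5 eV should reproduce photoinjection distances. Those at 8–14 eV should approach the radiolysis root-mean-square separation of 7–8 nm. Repeat that check with your full spectrum.

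If distances around 5–15 eV remain long, examine transient anion capture before touching the elastic tables. Its strength is fitted, so calculate your escape fractions both with and without it.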